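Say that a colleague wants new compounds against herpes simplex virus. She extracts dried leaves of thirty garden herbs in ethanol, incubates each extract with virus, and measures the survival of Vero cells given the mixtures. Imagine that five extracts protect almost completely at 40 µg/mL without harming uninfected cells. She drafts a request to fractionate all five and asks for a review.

The toxicity controls are useful, but all five hits could share one familiar constituent. Pheophorbide A, a photosensitizer formed from chlorophyll, is common in these preparations. With SARS-CoV-2 pretreatment, trace amounts can supply an extract's entire protection, although reports from different laboratories are mixed. That is reason to test it against her virus.

She should measure it in the five hits by HPLC at 650 nm, then assay matching concentrations of pure compound under the same lighting and on a fully shielded plate. If shielding reduces protection, she should hold lighting constant thereafter. If the compound is inactive as she normally works, her request can proceed unchanged.

If it is active, the first thing to try is a comparison with its dose-response curve, built from three independent runs. Multiplying each non-toxic extract dose by its pigment mass fraction tells her where to read that curve. Predictions near complete protection call for dilution, as they leave no room to see another active.

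She should then request fractionation for extracts above 80% protection that significantly and repeatably outperform the prediction, allowing for multiple comparisons.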